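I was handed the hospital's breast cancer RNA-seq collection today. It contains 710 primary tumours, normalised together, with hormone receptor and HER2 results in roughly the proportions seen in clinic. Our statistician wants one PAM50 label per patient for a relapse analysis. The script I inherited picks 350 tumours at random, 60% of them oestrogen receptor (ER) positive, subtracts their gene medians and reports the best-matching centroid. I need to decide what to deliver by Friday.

My first instinct is that 350 tumours should pin down a median well enough. But the output is a choice among overlapping subtypes, and for a tumour almost level between two centroids, a tiny shift decides the winner. I should expect about 5% of labels, perhaps 35 patients, to change with the seed. Fixing the seed would only preserve one arbitrary draw.

What I need most is a reference that barely remembers that draw, so I will treat the script's output as provisional.

1. I will run it on the log2 values, assigning all 710 tumours by highest Spearman correlation, and confirm that every major subtype appears.
2. I will calculate each gene's mean within each provisional subtype, using the uncentred values of the entire collection.
3. For K subtypes, I will set reference(g) = [mean(g,1) + … + mean(g,K)] / K. If Normal-like is scarce or vanishes in some runs, I will leave it out of this average throughout.
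4. I will subtract that reference from the original log2 values and assign the subtypes again.

Steps 2 and 3 do the real work. A few switched labels hardly move means based on the whole collection, and equal weights keep our many luminal tumours from setting the centre. Weighting by group size would just return the overall mean.

To check, I will repeat everything from ten random subsets and calculate the fraction of matching calls for each pair of runs. Standard errors on the medians cannot tell me that. I am hoping for disagreement near 1%, and I will flag remaining switchers and close calls.

On Friday I will send the labels, flags and saved reference, which suits only identically processed data. I must also explain that repeatable labels need not be biologically correct, and that evidence for better relapse prediction is thin.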